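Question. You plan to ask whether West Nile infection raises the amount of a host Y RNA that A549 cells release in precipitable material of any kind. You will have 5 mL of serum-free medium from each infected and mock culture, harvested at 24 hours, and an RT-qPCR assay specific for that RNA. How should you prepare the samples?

Model answer. Bovine RNA is the familiar worry, but this medium contains no serum.

A bulk preparation gathers several carriers together, which misleads whenever their combined contents are attributed to just one. Virions will precipitate with vesicles here and may bring host RNA. A claim about vesicle cargo would therefore call for heating at 56°C with RNase A before precipitation.

This question, however, covers precipitable material of any kind. A Y RNA molecule travelling with a virion counts as legitimately as one inside a vesicle, and viral genomes won't register in the specific assay. Mixed carriers cannot make the answer wrong.

Use ordinary polymer precipitation under normal containment. Clarify the medium, precipitate equal volumes, and lyse the pellets in denaturant with a spike-in to track recovery. Normalise to cell number, and report the result as total precipitable Y RNA released.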